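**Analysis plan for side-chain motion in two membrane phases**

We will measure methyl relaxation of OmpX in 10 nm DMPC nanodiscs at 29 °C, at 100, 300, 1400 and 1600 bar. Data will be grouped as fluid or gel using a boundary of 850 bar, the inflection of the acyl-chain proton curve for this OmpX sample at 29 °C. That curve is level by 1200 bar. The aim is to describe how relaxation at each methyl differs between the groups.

**Phase assignment.** The 850 bar boundary will be used as it stands. A boundary can misclassify spectra when it comes from pure lipid or empty discs, since OmpX-loaded discs of this kind need about 600 bar more to gel than empty ones. Ours comes from the lipid signals of the very sample being studied, at the working temperature. It already includes the protein's effect, and it requires no correction or further pressure series.

**Grouping.** The measurements at 100 and 300 bar lie well below the midpoint and will form the mostly fluid group. Those at 1400 and 1600 bar lie past the end of the intensity drop and will form the mostly gel group.

**Comparison.** We will fit a relaxation rate and its uncertainty for each resolved methyl peak at each pressure. Lipid-facing and interior methyls will be tabulated separately, with the pressure shown beside each rate. The methods section will state the source of the boundary, and the results will give each methyl's difference between the two groups as defined above.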